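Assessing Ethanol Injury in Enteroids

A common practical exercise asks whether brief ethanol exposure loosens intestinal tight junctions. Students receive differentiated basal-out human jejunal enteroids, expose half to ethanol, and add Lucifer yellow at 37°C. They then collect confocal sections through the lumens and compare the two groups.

Brightness alone does not demonstrate injury, because healthy enteroids of this kind can pump the dye inward, probably via BCRP. Measure how well they hold it. Preload at 100 µM for about 30 minutes, then follow the lumen-to-bath ratio, R, for 90 minutes in calcium-containing medium. Compare R(t)/R(0) between groups. An intact enteroid loads, stays bright, and dims within 30 minutes of adding EDTA in excess of divalent cations. One that never loads is uninterpretable. Reports are few and conflicting, so confirm accumulation in unexposed controls first.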